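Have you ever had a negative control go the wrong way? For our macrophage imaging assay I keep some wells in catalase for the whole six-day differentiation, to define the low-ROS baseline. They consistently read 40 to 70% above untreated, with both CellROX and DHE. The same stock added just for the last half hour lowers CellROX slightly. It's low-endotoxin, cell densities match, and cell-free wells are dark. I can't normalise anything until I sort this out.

My best bet is that six days of catalase has raised the cells' own oxidant production, so these wells aren't a valid baseline. Added catalase mainly clears extracellular peroxide, and monocytes differentiating into dendritic cells with it can end up brighter inside, perhaps by compensating for the peroxide they lose. Your macrophages may do the same, though that is less certain, and altered maturation or lower antioxidant defences could contribute. These dyes report intracellular oxidation by several species, including superoxide. The small acute decrease and the chronic increase can therefore both be real.

The next possibility is that the cells hold more dye, because size, mitochondrial mass and efflux can change with differentiation. Compare cell area and mean versus integrated intensity in your existing images. The third is the preparation itself, since macrophages ingest catalase, whose haem iron can promote oxidation. Some stocks also contain thymol, which you can remove by desalting.

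To separate these, run untreated cells alongside catalase for six days, the last 24 hours and the last 30 minutes, plus six days of heat-inactivated catalase. An increase that needs prolonged exposure to active enzyme supports adaptation. An increase with inactive enzyme implicates the material, so try another source, bearing in mind that heating also alters uptake. Stain the six-day wells both with and without fresh catalase present, as washing it away could cause a rebound. Check that spent medium still bubbles with peroxide, and replenish more often if it doesn't. Bright cells don't mean scavenging has failed, so measure medium peroxide separately with Amplex UltraRed and peroxidase. If you need to establish that the rise is real, measure the ratio of reduced to oxidised glutathione, or 2-hydroxyethidium by HPLC. To test for increased production, see whether a non-toxic dose of DPI, given to both groups, closes the gap. It inhibits both NADPH oxidase and mitochondrial flavoproteins, so it won't identify the source.

You can normalise now. Subtract the background from unstained cells given the same treatment, since cell-free wells miss cellular autofluorescence, then express each value relative to untreated cells from the same donor and plate. To show the assay's range, use 50 to 100 µM menadione for 30 to 60 minutes, with and without an hour's pretreatment with 5 mM neutralised N-acetylcysteine. Report six-day catalase as a treatment in its own right.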